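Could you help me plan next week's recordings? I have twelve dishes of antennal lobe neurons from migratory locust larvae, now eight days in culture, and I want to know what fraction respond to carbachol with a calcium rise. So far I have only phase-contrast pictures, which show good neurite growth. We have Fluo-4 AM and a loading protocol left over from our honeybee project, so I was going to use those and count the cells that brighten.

A neuron's brightening comes from dye in its cytosol. Cultured locust neurons rapidly sequester and expel several common AM dyes, so your honeybee protocol could make responders look silent. Start with 8 µM Cal-520 AM in L15 with 10 mM HEPES, pH 7.3, for 90 minutes at 30 °C. The evidence against other dyes is qualitative, so pilot Fluo-4 alongside if you wish. Look for diffuse, stable fluorescence, and finish each recording with the ionophore calcimycin at 5 µM. Call a cell a nonresponder only if calcimycin clearly brightens it.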